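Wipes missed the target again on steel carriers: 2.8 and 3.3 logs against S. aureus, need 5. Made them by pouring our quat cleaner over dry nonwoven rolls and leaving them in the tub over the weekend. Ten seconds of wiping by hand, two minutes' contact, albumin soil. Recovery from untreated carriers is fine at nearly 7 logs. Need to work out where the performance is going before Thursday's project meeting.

My best bet is that the nonwoven stripped quat from the cleaner over the weekend, especially if it contains viscose, cotton or pulp. Today, squeeze liquid from the wipes and compare it with unused cleaner by quat titration or test strips, diluting into range.

Then run triplicate carriers with unused cleaner, squeezed liquid, freshly wetted wipes and weekend wipes. Pipette equal volumes of the two liquids, keeping the soil, two-minute contact and validated neutralizer the same throughout. Plate by Tuesday to have 48-hour counts for Thursday.

- If unused cleaner passes but squeezed liquid fails, the fabric is removing active. Switch to polypropylene or a quat-compatible grade, and recheck after three days' soaking.
- If both liquids fail, the cleaner itself falls short under these conditions. Check its dilution and label contact time, then try five and ten minutes. If two minutes is essential, you may need a quat with alcohol or a peroxide formula.
- If both liquids pass but the wipes fail, too little liquid is probably reaching the steel. Start at 3 to 4 g per gram of dry fabric, standardize strokes and pressure, and check that carriers stay wet.

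Fresh wipes beating weekend wipes would also support loss during storage. Sample both the core and outside of the roll, because pouring can distribute quat unevenly.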